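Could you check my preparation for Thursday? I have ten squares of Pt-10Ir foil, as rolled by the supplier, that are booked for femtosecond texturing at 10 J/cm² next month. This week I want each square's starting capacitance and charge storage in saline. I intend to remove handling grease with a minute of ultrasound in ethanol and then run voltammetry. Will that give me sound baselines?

Yes, it will. Ultrasound becomes a problem for this alloy once the laser has textured it. After lasing near 10 J/cm², a minute in ethanol knocks off bits of the new structure up to roughly 10 µm long. On Thursday your squares will still be blank foil, with no such structure to lose.

Put each square in its own labelled vial of clean ethanol and sonicate for the minute you planned. Rinse with deionized water, dry, and use clean tweezers from then on. Expose a known area to the saline, preferably the area you will later texture.

Record voltammograms with one scan rate, potential window and cycle count for all ten squares. Get charge storage from the time integral of the cathodic current, and capacitance from the charging current divided by the scan rate. Express both per unit of geometric area, and save the settings so that next month's measurements are comparable.

Go ahead with the ultrasonic bath on Thursday.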